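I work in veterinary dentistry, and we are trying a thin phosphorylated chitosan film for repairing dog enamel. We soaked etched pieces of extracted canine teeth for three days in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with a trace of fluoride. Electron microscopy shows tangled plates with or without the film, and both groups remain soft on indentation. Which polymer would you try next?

Keep this polymer and retest it on fresh pieces in artificial saliva for around six days, at 37 °C with daily renewal. Your solution is supersaturated enough that mineral probably forms by itself and swamps any guidance from the film. A little fluoride does not reliably prevent that, and another polymer could fail the same way.

Include bare and plain-chitosan controls, which should gain little mineral. Look for aligned crystals extending from the enamel and for restored hardness. This advice comes from limited work on peptides, so let those controls show whether it carries over.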